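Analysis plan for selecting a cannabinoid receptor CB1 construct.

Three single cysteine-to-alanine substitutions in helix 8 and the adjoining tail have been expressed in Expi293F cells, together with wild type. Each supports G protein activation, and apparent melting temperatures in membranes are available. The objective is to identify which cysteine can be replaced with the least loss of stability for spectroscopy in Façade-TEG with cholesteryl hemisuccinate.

All four constructs will be purified into the final detergent with matched ligand and cholesteryl hemisuccinate. Membrane values will exclude none, because palmitate loss can appear harmless until purification, while a mutant weakened in membranes can approach wild type in detergent.

Samples will be heated near 42 °C and ranked by background-subtracted activity relative to time zero, A(t)/A(0). This ranking will govern selection.

Palmitate will be located by tandem mass spectrometry of unreduced, unalkylated digests, as 238.23 Da added to cysteine. Mapped sites will be preserved, and nondetection will be treated as inconclusive.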